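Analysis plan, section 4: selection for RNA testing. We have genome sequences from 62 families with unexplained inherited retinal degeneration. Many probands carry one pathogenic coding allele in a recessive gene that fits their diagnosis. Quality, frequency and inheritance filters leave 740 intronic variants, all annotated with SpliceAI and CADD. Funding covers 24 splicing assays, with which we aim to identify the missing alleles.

Candidates will enter through three independent routes, because branchpoint disruption can receive a SpliceAI score of zero and escape even a lenient threshold.

The first route will use BPHunter, with experimental and predicted sites, to select substitutions and deletions overlapping a branchpoint or its two upstream bases on the transcribed strand. We will require at least 3 out of 10. Priority will go to motif deletions, changes at the branchpoint or −2, and introns with a single branchpoint.

The second will collect variants creating an acceptor dinucleotide, however weak, between the branchpoint and natural acceptor. The third will use general predictors for pseudoexons and other defects.

Each route will have protected assay slots, apportioned by segregation and phenotype fit. The combined shortlist will not be reordered by SpliceAI.

The gain over permissive cutoffs is unquantified, so we will record which confirmed variants those would have found. Published examples of the first two classes will serve as pipeline controls. Assays will cover exon skipping and retention up to whole introns, and missplicing alone will not establish pathogenicity.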